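A tandem DNA array over 100 kilobases long can escape standard repeat-finding software. The programs seek scattered elements and short repeating units, so they overlook long arrays while returning a believable total. A separate tandem search recovers them. Any total is only as complete as the range of forms its detector recognises.

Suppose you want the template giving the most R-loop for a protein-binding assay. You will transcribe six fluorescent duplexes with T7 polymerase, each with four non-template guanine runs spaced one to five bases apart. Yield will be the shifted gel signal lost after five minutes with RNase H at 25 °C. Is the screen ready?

Match the parts:

| Role | Genome | Screen |
|---|---|---|
| Total sought | Repeats | R-loops |
| Detector | Software | Digestion |
| Form at risk | Long arrays | R-loops with stable G-quadruplexes |
| Error | Too few repeats | Best template rejected |

The screen needs changing. Quadruplex-containing R-loops can partly withstand mild digestion, particularly with short loops, probably through greater stability. Findings differ among laboratories, so check with time courses at 25 and 37 °C.

Unlike the arrays, the missed material needs no second search, because it is already on the gel. Rank templates by both shifted bands' share of the undigested lane. Confirm that both disappear when ITP plus GMP replaces GTP, that only the slower disappears with 7-deaza-GTP plus GMP, and that neither matches a quadruplex-only DNA marker.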